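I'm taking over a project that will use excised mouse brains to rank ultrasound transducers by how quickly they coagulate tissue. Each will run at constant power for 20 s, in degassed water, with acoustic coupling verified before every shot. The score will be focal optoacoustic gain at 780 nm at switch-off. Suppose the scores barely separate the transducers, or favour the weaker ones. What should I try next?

Poor coupling is what everyone would blame, but we'll be verifying that each time. I'm more doubtful about scoring at a fixed endpoint when success changes the sample's response to the measurement. If a reading reverses after some transition, whatever gets there first has the longest time to lose its lead.

Our transition is coagulation. The focal signal grows with temperature but can then sink, probably because the newly scattering tissue admits less light. A strong transducer might peak early and finish below a weak one that only warms the brain. Longer shots or more repeats could just entrench a backwards ranking.

My next move would be to reopen the whole traces and look for a downturn during sonication. I'll save every frame, including 10 s of baseline, and average fractional changes in 0.25–0.5 mm shells scaled to each transducer's focal shape. The new score will be the time at which the innermost trace turns down. It's only a probable onset, and other labs don't uniformly find the effect. To check it, I'll stop some shots well before the turn and others just after, and use histology to see whether coagulation appears only in the second group.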